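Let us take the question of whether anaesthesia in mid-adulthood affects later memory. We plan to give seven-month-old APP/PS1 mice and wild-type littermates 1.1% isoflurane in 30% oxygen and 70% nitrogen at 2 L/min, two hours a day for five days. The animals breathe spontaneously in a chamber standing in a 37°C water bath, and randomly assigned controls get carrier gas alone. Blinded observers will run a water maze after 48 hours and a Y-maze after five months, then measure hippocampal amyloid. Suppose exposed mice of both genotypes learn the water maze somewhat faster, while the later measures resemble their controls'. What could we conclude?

Following the isoflurane, I see it pass from lungs to brain and back out, with very little metabolised. After 48 hours, essentially none remains to affect swimming.

Could depressed breathing leave its own mark? At 1.1%, anaesthesia is light, 30% oxygen provides a margin, and 2 L/min flushes out the few millilitres of carbon dioxide each mouse exhales per minute. Mild retention is plausible, but it clears on waking. Altering learning days later would probably require substantial hypoxia or acidosis, which is unlikely here.

I also wonder whether the bath heat-stresses awake controls. That would require chamber air near bath temperature, whereas incoming gas and heat loss through the lid should keep it several degrees cooler. With two days of recovery, I doubt this explains the difference, though I would record the temperature.

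I would conclude that this regimen modestly improved short-term water maze acquisition relative to carrier gas, regardless of genotype, with no detectable effect on Y-maze performance or hippocampal amyloid five months later. Because different tasks were used, I could not say exactly whether or when the advantage faded. The result argues against substantial lasting harm at this dose and age, without establishing protection against Alzheimer pathology.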